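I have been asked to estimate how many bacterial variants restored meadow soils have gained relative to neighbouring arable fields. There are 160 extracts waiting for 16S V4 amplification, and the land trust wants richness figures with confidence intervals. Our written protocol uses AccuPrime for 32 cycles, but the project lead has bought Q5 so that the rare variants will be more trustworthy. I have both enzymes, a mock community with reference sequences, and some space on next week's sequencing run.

Richness counts every distinct sequence, so I need to know which false ones will survive processing. Q5 should reduce wrong bases, but denoising already cuts those roughly tenfold. My larger worry is chimeras, made when unfinished strands prime on related templates. Callers miss many, and each surviving variant would count as biodiversity. Fidelity cannot tell me this rate, and Q5 could make several times more than AccuPrime. The inflation need not be equal in meadow and arable soil, either.

I will settle the enzyme before committing the extracts.

1. I will amplify the mock and a few soils of each type with both enzymes at 32, 28 and 24 cycles, recording yield and primer dimers. KAPA HiFi is another low-chimera candidate, though it can disappoint on both those counts.
2. I will generate every two-parent chimera from the mock references and flag reads at least three bases closer to a chimera than to any single reference. The chimera percentage is 100 times flagged reads divided by total reads. This is my most important number.
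3. I will calculate base errors on the remaining reads, before and after denoising, so that hybrids are not counted as miscopied bases.
4. I will run our usual caller on the same mock reads and see what fraction of the flagged ones it finds. If it removes little, it may simply be detecting little.
5. I will choose on chimeras, denoised errors and usable yield, taking the lowest cycle number that gives enough library, since both artefacts grow with cycling.
6. If the protocol changes, I will record a new quality baseline.

My expectations about these enzymes rest on thin evidence, and soil may behave differently from a simple mock. Once the pilot is done, I will process all the extracts identically, compare richness at equal depth, and report the mock's surviving false variants beside the estimates.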